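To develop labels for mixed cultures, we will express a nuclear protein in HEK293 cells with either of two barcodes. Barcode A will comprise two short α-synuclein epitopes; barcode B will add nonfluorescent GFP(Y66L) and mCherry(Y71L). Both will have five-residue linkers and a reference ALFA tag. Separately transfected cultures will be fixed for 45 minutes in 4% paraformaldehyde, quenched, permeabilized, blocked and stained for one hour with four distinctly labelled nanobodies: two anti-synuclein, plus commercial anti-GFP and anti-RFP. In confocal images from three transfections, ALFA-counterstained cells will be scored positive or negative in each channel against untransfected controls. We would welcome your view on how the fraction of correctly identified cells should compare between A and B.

Let's write the codes side by side. A should be positive in both synuclein channels and negative for GFP and RFP, while B should be positive in all four. We therefore need to ask whether B's extra epitopes might be missed, or A's empty channels might light up.

We might first worry that the mutations spoil nanobody binding. However, Y66L and Y71L replace the chromophore tyrosine inside the barrel, whereas the nanobodies bind its outer surface. The barrel folds before the chromophore matures and does not need to fluoresce to keep its shape. To flip a binary call on an overexpressed protein concentrated in the nucleus, we would have to lose most of the binding, which is unlikely.

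Next, would losing the short epitopes cancel out because both barcodes carry them? It would not if fixation or B's bulky domains masked them unequally. But the usual anti-synuclein nanobodies recognize stretches of the acidic tail that lack lysine, a main target of formaldehyde, and linkers and small probes favour access. We should keep any EPEA-type epitope at the free C-terminus in both constructs, since its nanobody needs that end. With that arrangement, differences in brightness are more likely than outright dropout.

Finally, untransfected cells lack bright staining in neighbouring channels, so their thresholds cannot account for bleed-through. That error would not cancel, because it could make A wrong while leaving B right. With well-separated dyes and sequential acquisition it should mainly affect the brightest cells, and singly stained samples would let us correct it.

We should expect A and B to be identified correctly in similarly high fractions of ALFA-positive cells. B may lose a few dim cells because it must clear four thresholds, and A a few very bright ones through crosstalk, but neither should have a substantial disadvantage.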